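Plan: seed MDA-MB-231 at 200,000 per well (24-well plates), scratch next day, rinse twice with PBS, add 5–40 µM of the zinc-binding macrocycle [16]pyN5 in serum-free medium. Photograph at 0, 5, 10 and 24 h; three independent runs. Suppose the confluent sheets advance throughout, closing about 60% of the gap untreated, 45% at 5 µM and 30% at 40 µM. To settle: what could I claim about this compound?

I'll start with what the handling does. Scratching injures the edge cells, PBS rinses can loosen attachment, and serum withdrawal slows both movement and division. Every well gets those steps, though, and 60% closure tells me the controls tolerate them. Removing serum also removes most of the zinc and the albumin that buffers it, so even 5 µM macrocycle could exceed the available metal.

That makes me wonder whether treated cells are simply dying of zinc deprivation. To halve closure through cell loss, I'd expect noticeable rounding, thinning or retraction, especially by 24 hours. Sheets that stay confluent and keep advancing argue against that. Milder metabolic stress remains possible, but it would be an explanation for the slowing, which would still be real.

Could the compound be blocking division instead? These cells double in roughly 30 hours with serum, and much more slowly when confluent and starved. Division would have to supply half of the control closure to explain the drop from 60% to 30%, which seems unlikely in such a motile line. A difference already visible at 5 and 10 hours would make it less likely still.

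Then I consider what else the macrocycle does. At 40 µM it won't appreciably shift the pH of buffered medium, but a pentaaza ligand also binds copper and other transition metals, and zinc itself serves many proteins. That matters for naming a target, since all these routes could give the same photographs.

I could therefore claim that [16]pyN5 slows MDA-MB-231 wound closure in serum-free medium, by about 25% relative to control at 5 µM and 50% at 40 µM, most likely by reducing migration. Calling those doses non-toxic would take a viability measurement in the same medium, and the assay alone would not establish zinc dependence, metalloproteinase inhibition or an effect on invasion.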